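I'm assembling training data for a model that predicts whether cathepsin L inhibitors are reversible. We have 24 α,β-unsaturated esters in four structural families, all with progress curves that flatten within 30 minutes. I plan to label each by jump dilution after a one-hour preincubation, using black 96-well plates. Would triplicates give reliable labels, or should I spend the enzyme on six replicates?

Before counting wells, notice that every label rests on one moment, chosen by watching a different process from the one you want to classify. When an effect is still developing at that moment, it gets recorded as absent, however often you repeat the measurement. People studying the DNA-damaging drug illudin S meet this problem: sensitive cells copy DNA almost normally just after treatment and slow down hours later, probably because the drug needs activating.

Your progress curves show when the enzyme stops working, whereas your labels concern whether it can start again. Mild Michael acceptors can inhibit promptly and become irreversible only over hours, probably through slow bonding within a tight complex. You would label those esters reversible, and the model would learn the error. Even close analogues differ in speed, so one representative per family won't do.

Spend your six wells on two triplicates, preincubated for 1 and 12 hours with 100 nM enzyme and 500 nM ester. Dilute 100-fold into substrate at five times Km. Give each duration its own vehicle control, since the enzyme alone can lose about 40% overnight. Label substantial, steady recovery "reversible over 12 hours", negligible recovery at both times "irreversible on this timescale", and recovery that falls towards zero "provisionally slow irreversible".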